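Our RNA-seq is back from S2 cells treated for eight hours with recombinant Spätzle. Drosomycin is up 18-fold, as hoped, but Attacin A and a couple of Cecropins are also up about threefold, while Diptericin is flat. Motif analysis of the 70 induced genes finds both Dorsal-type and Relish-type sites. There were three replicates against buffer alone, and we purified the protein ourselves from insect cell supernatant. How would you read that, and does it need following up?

I'd read that as a real Toll response with modest activation of shared targets. Attacin A and the Cecropins can respond to both pathways, whereas Diptericin is much more strictly Imd-dependent, so its staying flat argues against meaningful peptidoglycan contamination.

The motifs don't establish Imd activation either. Dorsal-type and Relish-type sites are similar, many immune promoters carry both, and Dif and Dorsal can pair with Relish.

If your claim is simply that Spätzle activates Toll targets, it needs little follow-up. Check your existing data for other Imd-responsive genes, such as pirk, PGRP-LB and Diptericin B. If those are flat too, I'd move on.

If you want to call all 70 genes Toll-dependent, buffer alone doesn't control for what copurified with your protein. I'd run one qPCR experiment in triplicate at about three and eight hours, since Imd responses tend to peak earlier. Measure Drosomycin, Attacin A, a Cecropin and Diptericin against RpL32, with these comparisons:

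- Treat cells with MyD88, PGRP-LC or lacZ dsRNA for three days before adding Spätzle. Losing Attacin and Cecropin induction only with MyD88 confirms Toll, while losing it with PGRP-LC points to peptidoglycan.
- Add a matched volume of mock purification from cells not expressing Spätzle, which should do nothing. Boiled Spätzle is a quicker, rougher substitute, since peptidoglycan survives heating.
- Include E. coli peptidoglycan as a positive control. Diptericin induces poorly in some S2 lines without ecdysone priming, so a flat result is only reassuring if it can rise in yours.

If the prep turns out to contribute, add a size exclusion step with fresh buffers and recheck your key genes by qPCR before considering more sequencing. Avoid using Relish knockdown as the contamination test, because in S2 cells the Drosomycin promoter can need Relish to respond to Spätzle even without upstream Imd signaling. That may not hold in every stock, so compare Relish with PGRP-LC knockdown in yours before giving Relish a role.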